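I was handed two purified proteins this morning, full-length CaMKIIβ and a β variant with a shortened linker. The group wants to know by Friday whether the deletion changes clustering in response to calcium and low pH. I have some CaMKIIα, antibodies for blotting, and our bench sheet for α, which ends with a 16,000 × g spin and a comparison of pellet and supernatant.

I need a spin that can detect my reference protein. Full-length β clusters largely stay up at 16,000 × g, presumably being smaller or looser. If the deletion merely made them sediment faster, I could wrongly conclude that it created the ability to cluster. I therefore need 100,000 × g as well.

I will pre-clear all three stocks at 100,000 × g for 45 min at 4 °C. Each kinase, at 0.5 µM, then gets 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer, pH 6.4. My background tubes get pH 7.4 and EGTA, without calcium, calmodulin or ADP.

I will spin equal volumes at each force for 30 min at 4 °C, then tabulate pellet/(pellet + supernatant) and the induced-to-background ratios. An increase at both forces points to large clusters, as I expect for α. An increase only at the higher force suggests smaller or less dense ones, though I will not have measured size directly.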